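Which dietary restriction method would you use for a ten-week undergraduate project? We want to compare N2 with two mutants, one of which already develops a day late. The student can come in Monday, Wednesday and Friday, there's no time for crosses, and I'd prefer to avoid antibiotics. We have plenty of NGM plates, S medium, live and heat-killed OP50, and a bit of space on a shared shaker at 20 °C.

I'd use bacterial deprivation on NGM plates, starting in adulthood. It usually gives a clear extension, there's no food dose to maintain over weekends, and all strains develop fully fed. I'm assuming you can use FUdR, which makes three visits a week workable.

1. Synchronise on live OP50 at 20 °C, starting the slow mutant a day earlier. Pilot the timing so L4s appear on a Monday, and expect to cover a weekend setup step yourself.
2. Pick L4s by vulval morphology onto plates with 50 µM FUdR and concentrated OP50. Count age from each strain's own L4 stage.
3. On Wednesday, about day two of adulthood, split them between FUdR plates with ample heat-killed OP50 and with none. Rinse them and let them crawl on bare agar first, as carried-over bacteria will grow. Use peptone-free plates for both groups if you can pour some.
4. Use about 90 fed and 120 deprived worms per strain, at 30 per plate, since hungry worms climb the walls. A palmitic acid ring reduces losses.
5. Score coded plates by touch at each visit and top up the controls' food. Censor missing, bagged or ruptured worms and contaminated plates.
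6. Start independent cohorts in weeks two and three, allowing six to seven weeks each.
7. Plot Kaplan-Meier curves and test the genotype by diet interaction in a Cox model, which asks whether the mutants respond differently from N2.

If FUdR is out, have someone help with daily transfers during peak laying, then withdraw food once laying ends, since starved fertile adults bag. The extension may be smaller.

Bacterial dilution in S medium is better if you need a dose response, for example to see whether a mutant's optimum has shifted. It needs more handling, though, so I'd keep it as a follow-up. If you try it, dilute only once the worms are adults, since even halving heat-killed food can send larvae into dauer. Genetic requirements differ between restriction methods, so describe your result as specific to deprivation.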